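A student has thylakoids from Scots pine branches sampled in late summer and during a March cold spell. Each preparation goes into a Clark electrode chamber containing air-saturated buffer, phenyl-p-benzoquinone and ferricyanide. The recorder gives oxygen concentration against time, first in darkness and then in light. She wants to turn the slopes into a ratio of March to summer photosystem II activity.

After drift correction, the slope equals P − U, where P is production and U is light-driven uptake, which these acceptors do not prevent. Cold acclimation raises U, so the ratio of slopes understates the ratio of P and can turn negative. Because U requires oxygen, removing oxygen brings the slope close to P. Therefore purge with nitrogen to zero, add thylakoids in darkness, and purge to zero again because loading admits oxygen. Seal without bubbles, illuminate promptly and divide the early net slopes per unit chlorophyll, fitted before evolved oxygen restores much uptake.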